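A treatment can wreck a specimen and still leave the one small feature that we detect. Take DNA extracted from tuberculosis cultures with alkali. The strands should separate, making it useless to a library enzyme that accepts only double helices. But certain alkaline extracts, properly cleaned, sequence about as well as those made by far slower methods.

Or stain those bacteria with two dyes, one marking living cells and one marking leaky ones, and then fix them in formaldehyde. You might expect the first dye to escape and the second to flood in. Instead, a healthy growing culture still reads almost wholly live. We can explain neither case, but in both, intuition predicts too little signal.

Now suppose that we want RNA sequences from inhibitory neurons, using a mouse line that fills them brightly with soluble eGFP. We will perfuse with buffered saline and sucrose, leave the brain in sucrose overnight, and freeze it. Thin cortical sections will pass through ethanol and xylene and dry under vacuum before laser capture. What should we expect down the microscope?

Here is another strong signal facing an apparently ruinous treatment, so be wary of answering "nothing". Put eGFP where the DNA and dyes were, and the solvents where the alkali and formaldehyde were. Anyone predicting darkness will reach for a fixative and lose RNA yield and quality. Notice that fixation, which those dyes tolerated, is the costly step here.

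With brightly labelled microglia, soluble eGFP stays visible through this procedure without any aldehyde, and RNA integrity numbers can exceed 8. The sucrose matters, perhaps because it limits freezing damage, and plain frozen brain usually glows weakly. So we should provisionally expect visible neurons, and test this different line. Use 20 ml of saline, 20 ml of 20% sucrose, and 30% sucrose for the soak, then freeze at −40 °C. Examine an 8-µm section after at least an hour's drying, measure RNA integrity, and turn to fixation or rapid antibody labelling only if that pilot fails.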